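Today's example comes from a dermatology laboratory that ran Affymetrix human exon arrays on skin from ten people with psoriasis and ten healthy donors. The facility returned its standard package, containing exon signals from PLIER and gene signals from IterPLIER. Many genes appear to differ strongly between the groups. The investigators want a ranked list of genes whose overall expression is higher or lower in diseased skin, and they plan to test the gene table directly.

You may hesitate when you see those two algorithms together, so let us recall when they cause trouble. A splicing index subtracts a gene's log2 change from an exon's. IterPLIER's gene changes tend to be larger than PLIER's exon changes, and the remainder looks like skipping when genes go up and inclusion when they go down. For that job, we would use RMA at both levels and check that the index did not follow gene fold change.

Now look at what these investigators want. They are asking about overall expression, comparing IterPLIER values in patients with IterPLIER values in controls. The exon table never enters the calculation, so there is no mismatched subtraction. For finding differentially expressed genes, IterPLIER and RMA perform similarly.

They can go ahead as planned. They should review array quality, put the gene signals on a log2 scale with the usual small stabilizing offset, and drop unexpressed genes. Then they can run a moderated t-test, control the false discovery rate and rank the results. Nothing here calls for reprocessing.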